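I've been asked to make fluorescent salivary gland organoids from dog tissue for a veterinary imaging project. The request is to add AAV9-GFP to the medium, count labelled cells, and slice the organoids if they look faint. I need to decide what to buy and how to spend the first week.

I don't want to slice tissue for a vector that might fail on exposed cells. In human stem-cell-derived kidney organoids, AAV6 labels broadly and AAV9 hardly at all, even in monolayer outgrowths, so access isn't the whole explanation. I suspect receptor usage myself. Dog salivary cells could behave quite differently, which calls for a direct comparison. I'll give a few wells each serotype with the same GFP cassette and dose, and check against untreated wells at 72 hours and a week. If AAV6 clearly labels more cells and leaves them healthy, I'll switch.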